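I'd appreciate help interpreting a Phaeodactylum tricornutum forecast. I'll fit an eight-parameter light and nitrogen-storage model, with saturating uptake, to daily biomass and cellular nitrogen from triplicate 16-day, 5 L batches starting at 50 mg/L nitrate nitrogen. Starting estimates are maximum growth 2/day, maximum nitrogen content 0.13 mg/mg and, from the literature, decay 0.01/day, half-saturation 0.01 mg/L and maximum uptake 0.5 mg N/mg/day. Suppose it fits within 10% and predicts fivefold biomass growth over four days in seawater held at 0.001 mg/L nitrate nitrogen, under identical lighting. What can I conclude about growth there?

What matters is whether your batches test the parameters that drive the forecast. Decay is harmless, since doubling it costs only about 4% over four days. Half-saturation is different. Your cultures start at 5,000 times that constant and pass through the sensitive range between daily samples, so values of 0.001 or 0.1 mg/L would fit almost equally well.

At 0.001 mg/L, however, uptake is nearly proportional to maximum uptake divided by half-saturation. Your estimates give about 0.045 mg N/mg/day, comparable to what fivefold growth in four days requires. A twofold error roughly halves that supply, and a half-saturation of 0.1 mg/L cuts it ninefold. Stored nitrogen could hide the shortfall for a doubling or two, but the cells would be starving as they grew.

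Measure uptake at submicromolar nitrate, or grow dilute, acclimated cultures with that concentration maintained. Until then, fivefold growth is an extrapolation resting on borrowed uptake constants and the initial nitrogen store, and the 10% fit does not establish it.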